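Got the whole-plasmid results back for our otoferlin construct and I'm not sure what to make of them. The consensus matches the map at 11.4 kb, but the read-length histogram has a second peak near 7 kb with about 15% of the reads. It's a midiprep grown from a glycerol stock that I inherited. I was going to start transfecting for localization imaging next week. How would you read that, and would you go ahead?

I would read that as a mixed prep, and I'd clean it up before imaging. A discrete peak near 7 kb most likely represents a derivative that has lost about 4.4 kb, and the consensus looks right because it reflects the majority. The other real possibility is an unrelated plasmid in the inherited stock. Random shearing usually gives a broad spread, and a dimer would be near 23 kb. Treat the 15% as approximate, since library preparation and sequencing are biased by size.

The quickest way to find out is to download the raw reads and align those near 7 kb to your map, or ask the provider to assemble them separately. A shared junction means a deletion, while backbone matches with a different insert mean a second plasmid. Reads with scattered ends and no common junction would suggest fragmentation. You can confirm by digesting about 500 ng with a single cutter in the backbone and looking for a 7 kb band. If both checks show no second plasmid, go ahead with this prep.

The mixture matters for localization because otoferlin is anchored by a C-terminal transmembrane segment. A shortened product that keeps the tag could look cytosolic or sit in the wrong compartment. Transfected cells take up many plasmid copies, so you couldn't simply exclude the affected ones.

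You can probably still start next week. Transform about 1 ng of the midiprep into NEB Stable or Stbl3, grow at 30 °C, and screen six to eight colonies by digest, including small ones. Grow a midiprep from a correct clone without letting it sit at saturation, sequence that final prep, and make a new glycerol stock. If the short species returns, it is arising during growth, so switch to a strain that lowers copy number or to a low-copy backbone.

In the meantime, the current DNA is fine for working out transfection and staining conditions.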